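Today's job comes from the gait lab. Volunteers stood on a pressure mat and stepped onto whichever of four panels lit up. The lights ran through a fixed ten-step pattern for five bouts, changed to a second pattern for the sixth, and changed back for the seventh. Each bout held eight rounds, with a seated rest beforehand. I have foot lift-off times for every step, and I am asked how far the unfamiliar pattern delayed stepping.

Although these are feet on a mat, the logic is that of a keypress transfer task. The second pattern repeats, so volunteers may be adjusting by round two or three. They may also spend the start of bout seven finding the old pattern again. Comparing entire bouts would squeeze the delay from both ends.

I need a curve first, built from each person's median correct lift-off time in every round of bouts five to seven. Before looking, I'm defining "early" as the first twenty predictable steps and "late" as the last twenty.

Standing up after a rest could affect the opening steps, which I can check in training. If it does, initial cost is early bout six minus early bout five. Otherwise, late bout five is my reference. Adaptation is early minus late in bout six, corrected by subtracting early minus late in bout five. I'll describe recovery separately and use only round four onwards of bout seven to judge fatigue.

These windows aren't validated for stepping. I'll therefore keep the whole-bout contrast beside them, and use that steadier number if bout six stays level.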